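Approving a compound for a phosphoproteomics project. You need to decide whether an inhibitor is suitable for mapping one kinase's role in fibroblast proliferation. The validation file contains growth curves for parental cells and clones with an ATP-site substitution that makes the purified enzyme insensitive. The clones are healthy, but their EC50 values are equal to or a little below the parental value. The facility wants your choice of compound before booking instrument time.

Rejecting the compound as off-target could cost you a useful probe. A gatekeeper substitution may remove half the kinase's activity while a backup keeps the cells growing. A compound that also blocks the backup then meets a new vulnerability, which can offset or exceed the resistance.

1. Check the allele first. Assay both enzymes on a separate substrate without drug, and divide by enzyme amount. Do not substitute autophosphorylation or ATP turnover, since either can persist when substrate phosphorylation fails. Try several substitutions and keep the resistant one with the most nearly normal activity.

2. Identify plausible backups among paralogs and coexpressed pathway members. Assay your inhibitors against them, taking those with small gatekeepers first.

3. Repeat full curves in parents and independent clones. The essential additions are a selective backup inhibitor and a second target inhibitor that leaves the backup alone and is resisted by the mutant. Include your candidate, plus an unrelated drug to reveal general fragility.

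4. Compute R = EC50(mutant)/EC50(parental). Build confidence intervals from log ratios across enough independent runs to distinguish a 1.5-fold shift.

5. Judge the panel as a whole. Clear resistance limited to target inhibitors supports on-target action for the compounds showing it. Hypersensitivity to your candidate and the backup inhibitor, but neither other drug, points to compensation. A ratio near one with a weak allele could reflect either cancellation or another dominant target.

6. Resolve doubts by measuring substrate phosphorylation in treated cells. Because support for compensation is indirect and comes from a single kinase, also see whether restoring full activity abolishes hypersensitivity. Unchanged backup mRNA does not rule it out.

If you find compensation, record the compound as unvalidated, since its action in parental cells is still unknown. Retest with a fully active resistant allele before using it to assign phosphosites to your kinase.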